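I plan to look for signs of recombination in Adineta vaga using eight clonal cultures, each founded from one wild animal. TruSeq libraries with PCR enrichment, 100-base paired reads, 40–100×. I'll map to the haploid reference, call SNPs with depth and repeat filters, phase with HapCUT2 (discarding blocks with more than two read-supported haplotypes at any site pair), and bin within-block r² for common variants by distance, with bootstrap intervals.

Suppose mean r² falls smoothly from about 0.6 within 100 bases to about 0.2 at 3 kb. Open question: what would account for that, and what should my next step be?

The natural explanation is recombination, since strictly clonal inheritance without it gives no reason for r² to depend on distance. Phasing errors from PCR chimeras could also erode linkage over longer spans. At 40–100×, though, occasional chimeras are usually outvoted by correct reads, and blocks showing extra haplotypes are discarded, so the remainder is unlikely to drive a fall from 0.6 to 0.2.

I would read the decay as recombination in the broad sense, which includes gene conversion within a lineage. My next step is to test for exchange between individuals by comparing genotype frequencies with Hardy–Weinberg expectations and asking whether each animal's two haplotypes have their closest relatives in different animals.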